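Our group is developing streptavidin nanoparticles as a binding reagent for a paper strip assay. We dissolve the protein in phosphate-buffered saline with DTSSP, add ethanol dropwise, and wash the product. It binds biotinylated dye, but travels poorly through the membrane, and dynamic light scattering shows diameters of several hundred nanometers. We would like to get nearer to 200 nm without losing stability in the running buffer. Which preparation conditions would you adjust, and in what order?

The customary move is to add more crosslinker at the outset to lock particles before they grow, but this can produce the opposite result. Ethanol packs the protein closely, and DTSSP probably fastens colliding clusters into bigger ones. Adjust when it goes in before anything else.

Start with 1 mL of streptavidin alone at 3 mg/mL in your saline. Deliver 4 mL of absolute ethanol at 1 mL/min, with stirring at 600 rpm. Harvest by a 15-minute spin at 15,000 × g and disperse by sonication in 1 mL of amine-free buffer. Now stabilize the suspension using 5 mM DTSSP, allowing an hour at 4 °C. Quench for 15 minutes in 30 mM Tris, then wash.

This advice rests on a single small tetramer, so compare replicate preparations against your present product for size, yield, biotin binding and migration. Poor yield may mean the cores are dissolving before fixation, in which case include just enough DTSSP during assembly to hold them. Vary the ethanol proportion last, since its influence is likely to be weaker.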